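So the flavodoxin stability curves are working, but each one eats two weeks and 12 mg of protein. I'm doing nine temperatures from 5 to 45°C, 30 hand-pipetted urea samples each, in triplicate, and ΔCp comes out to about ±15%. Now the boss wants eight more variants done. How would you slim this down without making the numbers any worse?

I'd run five temperatures (5, 15, 25, 35 and 45°C) with 16 urea concentrations in duplicate, and fit everything globally. That is 160 samples instead of 810, or about 2.5 mg.

- Keep the full temperature range, because curvature determines ΔCp. Put eight points in the transition and four on each baseline.
- Add thermal melts to anchor the hot end, provided they are reversible and two-state. Apoflavodoxins often have a thermal intermediate.
- To save more, read each sealed series at successive temperatures, equilibrating fully, then recheck 25°C for damage.

First, refit subsets of your existing data to see whether this holds ±15%. If it falls short, restore triplicates at 5, 25 and 45°C. An automatic titrator is worthwhile if equilibration takes only minutes.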